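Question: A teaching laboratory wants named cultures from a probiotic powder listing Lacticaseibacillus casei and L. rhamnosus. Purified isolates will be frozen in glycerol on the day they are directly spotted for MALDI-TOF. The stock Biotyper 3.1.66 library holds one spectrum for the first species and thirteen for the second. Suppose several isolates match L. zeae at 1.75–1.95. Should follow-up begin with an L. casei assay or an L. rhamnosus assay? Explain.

Model answer: Cultures might deteriorate while testing drags on, but freezing them at the outset removes that concern.

The choice turns on whether a candidate can be eliminated because it is well represented in a database and still failed to come first. It cannot. The number of references says little about whether any resembles this particular sample as it was prepared. Where profiles are alike, an unfamiliar strain or an indifferent measurement is probably enough to favour a neighbour.

The argument for L. casei makes just that elimination: it is the closest relative of L. zeae and is thinly represented, whereas L. rhamnosus supposedly would have matched itself. Following it is likely to waste the first assay, and trusting it outright could leave years of students working with mislabelled cultures.

The actual direction of the error has to be known from experience, which so far comes from a single laboratory. Under these conditions, L. zeae at 1.7–2.0 is most likely L. rhamnosus, so that assay goes first.

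Use primers known to exclude L. zeae and L. casei. The positive control is L. rhamnosus, and the negatives are L. zeae, L. casei and L. paracasei. An isolate whose DNA is amplifiable but negative proceeds to L. casei and L. paracasei assays, then to housekeeping gene or genome sequencing. A positive isolate enters the collection as L. rhamnosus once an independent assay agrees.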